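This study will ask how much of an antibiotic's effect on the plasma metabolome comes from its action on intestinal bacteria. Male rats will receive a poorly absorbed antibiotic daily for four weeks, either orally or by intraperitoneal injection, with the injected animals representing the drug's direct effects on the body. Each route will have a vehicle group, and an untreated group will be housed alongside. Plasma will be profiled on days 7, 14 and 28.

**Route effects.** Each measurement will be expressed as log10(value / median of this study's untreated controls on that day). A mixed model, with treatment and day fixed and animal random, will contrast each drug group with its own vehicle.

**Eligibility for subtraction.** Poor absorption does not ensure that an injection spares the gut. Repeated intraperitoneal vancomycin partly reproduces the oral pattern in male rats, lowering secondary bile acids and hippuric acid. If such changes are bacterial, which remains open, subtraction would underestimate the bacterial contribution. Feces from injected and vehicle animals will therefore be assayed for drug and bile acids before dosing and around day 7.

**Decision rules.**

1. If drug is detected or fecal bile acids shift, another route will be tried and tested identically.
2. If neither occurs, the injected contrast will provisionally be subtracted from the oral contrast, feces will be retested on day 28, and host causes will be investigated.
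3. If fecal results are unavailable, the two contrasts will be reported separately, with no subtraction.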